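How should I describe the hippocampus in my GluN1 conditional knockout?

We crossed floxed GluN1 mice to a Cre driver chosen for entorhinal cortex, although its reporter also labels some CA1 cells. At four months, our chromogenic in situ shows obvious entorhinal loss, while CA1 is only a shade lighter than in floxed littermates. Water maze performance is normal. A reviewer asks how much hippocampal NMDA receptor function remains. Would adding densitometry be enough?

Patch individual CA1 neurons and count how many lack NMDA currents. Cre deletes cell by cell, chromogenic signal is nonlinear, and stained cells probably hide empty neighbors. Densitometry could miss loss in roughly half the neurons, while the rest support maze learning. Evidence for that size is thin, so measure your own line.

Use several four-month-old mutants and floxed littermates. Record spontaneous currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA receptor blockers, then add 20 µM NBQX. A cell is positive if slow events survive and then disappear in 50 µM D-AP5. It is negative if it had clear, exclusively fast events that NBQX eliminated. Essentially every control cell should be positive.

Give the reviewer negative cells over cells tested, the mouse count and an exact binomial interval, allowing for clustering within mice. Averaged currents cannot separate mosaic loss from uniform weakening.

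If you cannot record, say that the slight reduction is consistent with mosaic deletion, possibly substantial, and that receptor function was untested. Report maze performance separately.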